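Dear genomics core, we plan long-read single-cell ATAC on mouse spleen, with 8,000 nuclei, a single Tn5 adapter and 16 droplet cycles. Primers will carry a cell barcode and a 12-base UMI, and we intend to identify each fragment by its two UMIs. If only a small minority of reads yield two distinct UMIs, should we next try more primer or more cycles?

Dear colleagues, both options assume that each end of a good molecule gets its label from a separate event. A strand with mutually complementary ends has another route: it can double back and extend along itself, acquiring the label it already has.

Your single adapter permits that, and it is probably why these libraries so often repeat their tags. You would score a healthy reaction as failed, and spend nuclei trying to repair it.

We would change neither setting. Matching UMIs are expected in most dual-barcode reads, about 80% on one platform even after 16 cycles, and distinct pairs may be only a tenth of all usable reads. Check instead that, with one tag reverse-complemented, matching far exceeds what you get by shuffling UMIs within cells. Matched reads should also have diverse UMIs and align once. If so, keep them with the unmatched and single-barcode reads, use their two tag copies to correct sequencing errors, and identify fragments by cell barcode and insertion coordinates.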